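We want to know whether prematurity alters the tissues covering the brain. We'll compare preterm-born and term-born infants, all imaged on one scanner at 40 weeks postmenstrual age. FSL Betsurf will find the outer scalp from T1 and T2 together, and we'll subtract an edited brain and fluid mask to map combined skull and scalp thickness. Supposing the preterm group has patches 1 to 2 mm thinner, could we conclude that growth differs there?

A reviewer's first thought would be age at scanning, but you have matched that. Mine is that your thickness inherits every error in a boundary estimated from two unequally informative images. The less informative one can tug such a boundary out of place, and if it does so differently in two groups, averaging more subjects won't remove the difference.

For the newborn scalp, T2 is the less informative image, which is probably why it harms Betsurf's fit. Local errors of around 2 mm are to be expected, as large as your supposed effect. Wherever the surface falls inside the skin, the layer will look thin. I don't know whether that happens more in preterm-born infants, but your design couldn't distinguish it from reduced growth.

So the conclusion would be premature. Adding T2 can nearly double mean scalp error and raise the 95th percentile about two and a half times, though the sizes may differ on your scanner. Make automatic T1 thresholding your primary method, since it matches T1-only Betsurf on average and has far smaller worst errors. Fill the head mask in all three planes before subtracting your brain and fluid mask, and run T1-only Betsurf alongside it. Have about a dozen scalps traced blind, drawn from both groups, with two repeated by another rater. Interpret a thin patch only if it persists without T2 and cannot be explained by the local errors against those tracings.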